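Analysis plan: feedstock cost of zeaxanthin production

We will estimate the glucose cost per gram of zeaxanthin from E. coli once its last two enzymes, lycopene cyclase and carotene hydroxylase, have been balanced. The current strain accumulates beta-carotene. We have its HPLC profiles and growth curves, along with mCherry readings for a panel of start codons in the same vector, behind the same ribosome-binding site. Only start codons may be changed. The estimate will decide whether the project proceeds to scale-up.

The usual design would take high, medium and low codons from the mCherry panel, but those labels may not hold on either enzyme. Strengths can move severalfold and swap order between genes, even among canonical starts behind identical upstream DNA. We could therefore cost a badly balanced strain and abandon a viable project. We will base the estimate on a screen of the pathway itself.

**Sequence review.** We will inspect each gene's first few codons for other in-frame starts, which could maintain expression after any substitution.

**Library.** Primers with N at all three start positions will randomize both genes, which we will join by Golden Gate assembly. Pool sequencing will check that the four bases are evenly represented.

**Sample size.** Two genes give 64² = 4,096 combinations. If a fraction f is acceptable, n colonies contain at least one with probability 1 − (1 − f)^n. Assuming f = 0.005, about 600 colonies give 95%. Many variants may be inactive, so we will prescreen by color.

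**Measurements.** We will compare zeaxanthin, lycopene, beta-carotene and biomass with the unmodified parent. Remaining beta-carotene would suggest limiting hydroxylase. Clones with unconventional starts will stay eligible.

**Confirmation.** Leading clones will be sequenced, rebuilt and retested. Any claim of lowered expression will require protein measurement, since replacing a standard start in an operon can accompany more protein with unchanged mRNA. If individual codon values are needed, each construct will first be assayed over a wide dilution series, including supposedly silent ones.

**Costing.** For confirmed strains, we will divide grams of glucose consumed by grams of zeaxanthin made and multiply by the glucose price per gram.

**Limits.** Support for this approach comes from few genes, and full randomization has not been shown to beat smaller pools. If assay capacity shrinks, we will rank the standard start and its nine single-base variants on the hydroxylase itself.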